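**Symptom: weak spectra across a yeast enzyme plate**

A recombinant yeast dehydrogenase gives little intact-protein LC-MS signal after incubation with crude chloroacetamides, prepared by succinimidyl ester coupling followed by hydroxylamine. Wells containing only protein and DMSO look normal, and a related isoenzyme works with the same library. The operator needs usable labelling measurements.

**Likely cause:** Some proteins lose signal with hydroxylamine, regardless of how their relatives behave. The mechanism is unproven, and repeating the plate is unlikely to help.

**Check:** Compare absolute signal and adducts after full-length incubations with DMSO, hydroxylamine, quenched amine-free reagents and unquenched amine-free reagents.

**Remedy:** If hydroxylamine is responsible, remake the library without it, provided the unquenched reagents leave most protein unmodified. Where they do not, lower the ester or purify. Monitor reagent-only wells for 76 Da additions, exclude compounds that label more than once, and retest purified hits.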